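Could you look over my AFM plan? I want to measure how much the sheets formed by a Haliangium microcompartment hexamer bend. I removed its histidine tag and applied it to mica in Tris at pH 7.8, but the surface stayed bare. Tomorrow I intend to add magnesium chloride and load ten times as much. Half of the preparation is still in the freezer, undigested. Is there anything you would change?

Thaw the undigested half. Cutting off the tag probably removed your anchor to the negative mica. Magnesium and heavy loading may restore coverage, but direct adhesion can pull sheets flat, whereas a flexible tag is thought to hold them just clear of the surface. Switch to pH 6.5 so the histidines carry more charge, omit divalent ions, and apply 50–100 ng. Allow up to an hour, then take cross-sections of separate patches. Support for this mechanism is limited, so check for tethering: the layer should stand roughly 0.5–1.5 nm taller than the hexamer's structural thickness.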